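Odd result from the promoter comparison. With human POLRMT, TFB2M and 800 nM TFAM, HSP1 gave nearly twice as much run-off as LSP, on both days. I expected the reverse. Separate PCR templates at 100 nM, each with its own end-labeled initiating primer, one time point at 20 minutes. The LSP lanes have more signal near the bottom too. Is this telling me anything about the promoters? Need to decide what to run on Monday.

Not yet. My best bet is the TFAM dose: LSP responds at low TFAM and is inhibited by excess, while HSP1 needs more, so eight TFAM per template could reverse the ranking. The short LSP products may mean poor escape, but check your primer sequence first. You want pAAA, matching +1 to +3. At LSP, pAA slips or forms dead-end pAAG, which also primes poorly when supplied directly. Either primer could leave label at the bottom and make LSP look weak. And with separate primers, differences in specific activity could give a reproducible twofold difference on their own.

On Monday, I'd do the following:

- Use one batch of labeled pAAA for both promoters, since it also primes HSP1. If your LSP primer differs, run it alongside to see how much it matters.
- Titrate TFAM at 0, 50, 100, 200, 400 and 800 nM on both templates. If LSP wins only at the lower doses, you have your explanation.
- Run 2, 5, 10 and 20 minute points at 200 and 800 nM TFAM, since your single point may be on a plateau.
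- Load a known amount of each primer and a reaction without polymerase. These let you correct for labeling and distinguish leftover primer or free label from abortive products.

If the short products are real, compare their ratio to run-off at each promoter. With end labeling, every molecule counts once, so no length correction is needed.

Should HSP1 still win throughout, drop the primers and label with alpha-32P UTP, correcting for U content. I'd believe a promoter difference that survives that and freshly quantified templates.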